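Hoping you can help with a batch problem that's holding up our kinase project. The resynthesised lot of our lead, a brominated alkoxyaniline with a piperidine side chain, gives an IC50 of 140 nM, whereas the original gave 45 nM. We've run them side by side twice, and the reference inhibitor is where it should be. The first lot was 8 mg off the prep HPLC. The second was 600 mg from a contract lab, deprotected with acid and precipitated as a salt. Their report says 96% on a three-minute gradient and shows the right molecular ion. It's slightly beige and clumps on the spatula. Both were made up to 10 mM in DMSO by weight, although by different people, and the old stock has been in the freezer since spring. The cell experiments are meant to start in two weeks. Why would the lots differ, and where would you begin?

My best bet is that the new stock contains less active compound than you think. I would begin by running both DMSO stocks, equally diluted, on a 20 to 30 minute LC-MS gradient with UV detection. If the parent peak areas differ threefold, you have your explanation.

1. The new solid may be partly counterion, water, solvent or inorganic salt, which HPLC purity ignores and the clumping suggests. Check which molecular weight each person used, remembering that the first lot may be a TFA or formate salt. A hydrated dihydrochloride typically explains only 1.2 to 1.4-fold, so a larger gap needs something else too. Quantitative NMR against an internal standard gives the true content, and you can then remake the stock.

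2. The 96% peak may hide a related compound. Electron-rich bromoanilines can lose or move their bromine in strong acid, especially during a longer scale-up. Look for an ion 78 lower without the bromine doublet, and for dibromo material. If they used HCl, also look for the chloro analogue, 44 lower with a 3:1 isotope pair, which NMR can miss. An isomer has the correct mass, so compare the aromatic NMR signals and co-inject the lots. Repurify if it is a mixture, though it would have to be mostly impurity to explain the whole gap. Next time use a shorter, colder deprotection or, if chlorine has got in, try HBr from acetyl bromide in methanol on a small scale. If it is one wrong isomer, check the contractor's starting material.

3. The old stock may be stronger than labelled, since weighing a milligram or two is error-prone. Ordinary degradation would make it look weaker, so age is an unlikely explanation. Calibrate it by UV against the NMR-assayed new lot.

4. The original may contain a more potent impurity. Suspect this if identity and concentration match but the gap remains, and test it by repurifying any remaining sample.

This week, also put 20 mg of the new lot through the original prep method. Assay it alongside both lots, with one person making fresh stocks wherever solid remains. If it returns to 45 nM, purify enough for the cell work the same way, which should fit within your two weeks.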